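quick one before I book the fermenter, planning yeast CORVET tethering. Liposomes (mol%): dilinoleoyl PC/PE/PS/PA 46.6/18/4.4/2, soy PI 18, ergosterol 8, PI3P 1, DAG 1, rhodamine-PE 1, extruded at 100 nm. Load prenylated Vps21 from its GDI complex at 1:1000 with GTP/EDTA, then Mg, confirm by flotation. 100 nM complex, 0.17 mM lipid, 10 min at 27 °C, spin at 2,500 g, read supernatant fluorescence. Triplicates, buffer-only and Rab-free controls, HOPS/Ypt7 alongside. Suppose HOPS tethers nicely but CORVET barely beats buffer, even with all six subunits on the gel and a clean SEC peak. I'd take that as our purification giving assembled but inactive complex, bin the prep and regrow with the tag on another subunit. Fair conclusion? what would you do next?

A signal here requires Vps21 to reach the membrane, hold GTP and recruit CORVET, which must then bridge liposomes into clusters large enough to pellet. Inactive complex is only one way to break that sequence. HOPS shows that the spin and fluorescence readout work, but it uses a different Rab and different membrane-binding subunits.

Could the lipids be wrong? They could, because this is a vacuole-style recipe being used for an endosomal tether, and having some PI3P does not mean having enough. Logic goes no further, and the conditions are experimental findings that rest on little data so far. HOPS tethers Rab-loaded liposomes of varied composition. Yeast CORVET tethers poorly at 1% PI3P and needs about 10% to work efficiently. Even then it fails with palmitoyl-oleoyl lipids or a plain dilinoleoyl PC/PE mixture. The level may shift with curvature or protein density, but it applies to 100 nm liposomes with your Rab and complex concentrations.

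You have the right background and roughly a tenth of the PI3P, so strong HOPS and weak CORVET is just what two healthy preps would probably give. Retagging would leave that unchanged. I would keep the prep, hold off booking, and repeat the assay with PI3P at 10 mol% and PC reduced to 37.6, keeping all other lipids and controls the same.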